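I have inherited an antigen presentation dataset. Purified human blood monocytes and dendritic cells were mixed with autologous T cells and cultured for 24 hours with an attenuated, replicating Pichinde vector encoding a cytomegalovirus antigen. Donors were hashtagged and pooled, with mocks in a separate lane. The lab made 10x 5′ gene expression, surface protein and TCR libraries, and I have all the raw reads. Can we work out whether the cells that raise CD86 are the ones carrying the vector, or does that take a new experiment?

Start by realigning the gene expression reads you already have. It is easy to dismiss them because Pichinde RNAs lack poly(A) tails and the libraries were primed with oligo-dT. However, that primer does capture these RNAs, for reasons not yet established. Hashtags, antibodies and TCR amplification leave that priming step unchanged.

1. Build a reference containing the human genome and the coding sequences of NP, GP, L, Z and your antigen. Put each in the FASTA and give it an exon entry in the GTF, so that it counts as a gene. This is what makes the vector visible.
2. Process both lanes against it, and check that depth reaches about 30,000 reads per cell or more. Assign donors and remove doublets.
3. Label cells with any vector gene detected as positive. For every donor and cell type, calculate positive cells divided by total cells. Summarize load separately as depth-normalized NP in positive cells, because it need not follow frequency.
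4. Examine the background. The mock lane should be negative, and signal should sit mainly in monocytes and dendritic cells. Only the exposed lane can reveal ambient vector RNA, so inspect its empty droplets and T cells, and require more counts if they carry appreciable signal.
5. Compare CD86 and other host responses across positive, exposed negative and mock cells, within each type and donor. A rise in both exposed groups suggests a bystander effect, while a further rise in positives links the response to vector RNA.

Your purification already serves the purpose of HLA-DR enrichment, but count the cells in each dendritic subset before trusting its percentage.

About a third of monocytes is a reasonable expectation in PBMC cultures at a multiplicity of one, though your coculture may differ. If signal is scant, check a repeat culture for antigen by flow cytometry, and turn to custom primers only if infection is evident there. Remember that apparent bystanders may include missed infections, and positive cells may not be producing virus.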